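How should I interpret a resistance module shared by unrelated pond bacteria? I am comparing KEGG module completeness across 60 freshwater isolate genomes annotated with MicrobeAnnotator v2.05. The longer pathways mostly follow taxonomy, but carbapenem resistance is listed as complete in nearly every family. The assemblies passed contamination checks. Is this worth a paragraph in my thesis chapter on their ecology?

Trace that module to its supporting hits first. One KEGG Ortholog (KO) can complete it, and MicrobeAnnotator v2.05 accepts even meaningless matches whenever a KOfam profile has no bit score threshold. Clean assemblies offer no protection against that.

The repair applies to your whole table. Look up which KOs lack numeric thresholds in the release you searched, and exclude them everywhere. You may readmit a hit if it scores at least as well as the weakest sequence used to build the profile. Without that test, write "unassessed" for modules relying on it, since you have not shown absence either.

For the remaining profiles, accept hits at or above threshold. Then recover distant homologs from the raw search results: take each unannotated protein's matches reaching half the threshold with e-values no higher than 1e-5, and assign their KO only if it is unanimous. Recalculate with each protein's best accepted match by e-value.

If the pattern vanishes, it rested on unsupported calls. If it persists, check reference alignments and conserved domains, remembering that annotation alone cannot establish resistance.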